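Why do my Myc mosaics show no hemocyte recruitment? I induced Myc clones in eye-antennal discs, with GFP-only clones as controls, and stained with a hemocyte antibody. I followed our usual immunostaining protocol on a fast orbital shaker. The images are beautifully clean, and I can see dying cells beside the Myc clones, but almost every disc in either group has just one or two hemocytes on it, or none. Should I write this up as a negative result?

Best answer: Most people would next drop the washes to save every cell. Unfortunately, unwashed discs carry so variable a load of loose hemocytes that recruitment gets buried. Your shaker may have done the opposite and stripped off the recruits too. You need to find the range in between.

Use a nuclear hemocyte reporter if possible. Fix for 30 minutes in 4% paraformaldehyde at room temperature. Rotate controls and a known recruiting genotype gently in PBS with 0.1% Tween-20, mounting some after each of zero to five 10-minute washes. Include a set taken through your entire staining procedure, tallying every agitated incubation.

Plot counts against washes. Look for low, consistent controls while the positive discs retain cells, typically at three or four. Controls should shed more, since unequal retention is what you are measuring. If staining leaves even the positive discs bare, your negative is uninformative.

Repeat on independent larvae with the chosen protocol, reporting wash-resistant hemocytes per disc plus wash number, duration and agitation. Not every lab sees this separation, so let your own curve decide.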